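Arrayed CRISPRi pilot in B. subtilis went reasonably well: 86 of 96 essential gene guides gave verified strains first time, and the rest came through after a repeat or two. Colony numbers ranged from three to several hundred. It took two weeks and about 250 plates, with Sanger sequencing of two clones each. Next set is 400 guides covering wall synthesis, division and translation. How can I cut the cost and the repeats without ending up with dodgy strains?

I'd move everything into 96-well format and replace Sanger with pooled amplicon sequencing. Getting 90% first time is good, and since every guide eventually worked, the repeats probably reflect variable DNA input or competence.

Order oligos in plates and clone by Golden Gate in 5 µl reactions, using a vector with a dropout marker. Roughly normalize the plasmids and linearize them to favor double crossovers. Freeze one large batch of competent dCas9 recipient, test it with a pilot plasmid, and start with 100 to 200 ng DNA per 100 µl cells in well-aerated deep-well blocks. If competence remains limiting, inducible comK helps, provided its inducer doesn't also switch on dCas9.

Run 10 µl drips of concentrated and tenfold diluted cells down square selective plates, eight lanes each. That comes to about 100 plates. Keep the remaining mixtures in glycerol so you can replate before repeating anything. Pick two colonies per guide, purify and sequence one, and hold the other in reserve.

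Amplify the promoter and entire sgRNA with row, column and plate barcodes, then pool for Illumina or nanopore sequencing. Aim for at least 100 reads per well to catch mutations, swaps and substantial mixtures. If setting that up isn't worthwhile, Sanger on one clone still nearly halves the bill. Confirm integration by junction PCR, and collect all failures into one cleanup round.

The dodgiest strains will have a correct guide but a suppressor or dead dCas9. Keep inducer out during construction, add 0.5% glucose if dCas9 is under a glucose-repressible xylose promoter, and freeze early. Avoid favoring the biggest colonies, since leaky knockdown can make the right ones small.

Finally, pin the collection with and without inducer alongside a nontargeting control. Where an essential gene guide gives no defect, test the reserve clone before redesigning. Put a few of your ten troublesome pilot guides in the first plate to test the workflow before committing all 400.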